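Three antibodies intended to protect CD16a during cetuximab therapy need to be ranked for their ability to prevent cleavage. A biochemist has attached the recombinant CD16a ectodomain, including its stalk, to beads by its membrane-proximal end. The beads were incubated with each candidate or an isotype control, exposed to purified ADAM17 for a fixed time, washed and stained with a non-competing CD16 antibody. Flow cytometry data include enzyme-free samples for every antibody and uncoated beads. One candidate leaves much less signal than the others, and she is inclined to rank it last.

Whether fluorescence reports protection depends on how many processes can change it. For a living cell, the balance is

change in surface CD16a = supply − internalisation − cleavage.

In a treated tumour, the first two terms probably change too, so infiltrating NK cells and macrophages can stain weakly even when the blocker is effective. That ambiguity is the reason for using blood NK cells to demonstrate blockade in an animal.

Here the receptor sits on beads, which neither synthesise nor internalise protein. Both terms are zero, and the enzyme-free samples account for any passive loss. Cleavage is the only remaining cause of a difference. If it is approximately first order, the intact receptor N follows dN/dt = −kN. Fluorescence is proportional to N, so the fraction remaining after time t is f = exp(−kt), and k = −ln(f)/t.

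The calculation follows directly.

1. Gate single beads and subtract the fluorescence of uncoated beads from every sample.
2. For each antibody, divide the signal with enzyme by the signal without enzyme to obtain f. This also cancels any constant effect of that antibody on staining.
3. Check that the isotype sample has lost a substantial part of its signal while remaining above background.
4. Convert each f to k. Because all incubations lasted equally long, percentage inhibition is 100 × [1 − ln(f with candidate)/ln(f with isotype)].
5. Compare candidates at the same concentration across independent runs. A short time course will show whether the first-order approximation holds, although ranking by f does not depend on it.

The biochemist's reading is sound. If the weakly staining candidate also has the smallest f, it allowed the most cleavage and belongs last in this assay. She can rank all three from the bead data she already has.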